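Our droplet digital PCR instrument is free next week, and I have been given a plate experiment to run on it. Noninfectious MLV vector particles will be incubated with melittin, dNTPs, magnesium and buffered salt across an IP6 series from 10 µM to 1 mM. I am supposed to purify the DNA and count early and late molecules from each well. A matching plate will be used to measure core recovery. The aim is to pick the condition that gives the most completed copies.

Each positive droplet traces back to DNA made during the incubation, assuming I have removed the plasmid. Digital counting therefore inherits any weakness in that first reaction, and this one lacks the millimolar ribonucleotides that permeabilized MLV needs. I could end up counting very precisely across a whole plate of poor conditions, because extra IP6 makes up for little of the loss.

I will redraw the layout with neutralized ATP at 6.7 mM throughout the IP6 series and MgCl₂ fixed at 3.3 mM. One additional row will have no ATP. At 40 µM IP6, I will also substitute 6.7 mM CTP, which should work, and 6.7 mM GTP, which should preserve cores while supporting little synthesis, as UTP does. All wells get ten hours at 37 °C, with no-dNTP wells defining the background.

Late copies will decide the winner. I expect it near 40–80 µM IP6, even if the most cores survive at 1 mM. The ribonucleotide dependence may vary with dNTP levels and free magnesium, so my ATP-free row will show how much it matters here.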